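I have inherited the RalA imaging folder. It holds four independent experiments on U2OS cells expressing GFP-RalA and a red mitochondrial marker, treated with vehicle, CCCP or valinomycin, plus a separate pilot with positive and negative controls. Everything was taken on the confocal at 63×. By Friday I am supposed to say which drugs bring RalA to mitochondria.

My instinct is to run Manders coefficients, but RalA travels on membranes. It tends to encircle mitochondria after valinomycin and form neighboring puncta after CCCP, so I could mistake a different geometry for no response. Normalizing to a surrounding ring could even turn a gain into a loss.

I will therefore start with line profiles for each treatment. If the peaks coincide throughout, overlap will do. Any offset means that all three groups get a proximity index.

For that, I will median-filter, top-hat-filter and threshold both channels. In a sliding window, I will count mitochondrial pixels (m), RalA pixels (p) and their union (u), then average min(m/p, p/m) × (m + p)/(2u) over windows containing both. The pilot will fix the window size, and the four experiments will be my replicates.

Damaged mitochondria crowd around the nucleus, so I should also compare puncta-to-mitochondria distances with those of puncta shuffled within that region. I can write "no detectable recruitment" only if proximity is flat too and the drug demonstrably worked.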